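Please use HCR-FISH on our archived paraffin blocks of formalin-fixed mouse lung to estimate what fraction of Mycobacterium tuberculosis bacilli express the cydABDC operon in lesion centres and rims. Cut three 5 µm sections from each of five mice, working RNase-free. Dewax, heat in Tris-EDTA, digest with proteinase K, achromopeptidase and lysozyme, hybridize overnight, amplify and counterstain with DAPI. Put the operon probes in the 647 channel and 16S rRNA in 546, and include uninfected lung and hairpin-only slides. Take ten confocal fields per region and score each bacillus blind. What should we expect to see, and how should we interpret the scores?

I expect 16S to outline rods and clumps, with cydABDC appearing as one or two puncta on a minority of them. The message is probably present at only a few copies per cell, and fixation and storage will have made some of those undetectable. Many expressing bacilli could therefore score negative. Hypoxia might favour expression in centres, but immune pressure at the rim could also induce the operon, so I am unsure of the direction.

Autofluorescence and stray amplification worry me less, because the weak target is in the far-red channel and the uninfected and hairpin-only slides should expose most background. The three enzymes give me a reasonable chance of opening the cell wall, and blind scoring limits my own bias.

The larger risk is that detection differs between the regions I am comparing. Centres and rims may fix and digest differently, and central bacilli may be dormant or dead while retaining ribosomal RNA. Because 16S is so abundant, a cell can remain visible after its messages have become undetectable. I could then see a convincing gradient unrelated to cyd regulation, and neither negative control would reveal it. That calls for a comparison with another bacterial mRNA in the same cells.

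I will keep the protocol and add a housekeeping transcript such as rpoB in a spectrally separable channel, using a similar number of probe pairs. I will score both messages in individually resolvable 16S-positive bacilli and compare regions within each mouse, giving five replicates. A cyd difference with steady or opposing rpoB detection would support regional regulation, whereas parallel changes could reflect access, preservation or general transcription. If rpoB is barely detectable, cyd negatives tell me little. The number I report will be the fraction with detectable cydABDC, which probably understates the fraction expressing it.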